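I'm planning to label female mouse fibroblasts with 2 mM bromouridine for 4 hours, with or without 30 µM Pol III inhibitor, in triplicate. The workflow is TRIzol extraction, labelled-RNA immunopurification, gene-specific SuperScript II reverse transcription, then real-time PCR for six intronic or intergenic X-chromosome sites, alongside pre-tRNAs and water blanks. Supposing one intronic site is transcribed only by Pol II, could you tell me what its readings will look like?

The assay measures RNA made during the four-hour pulse and surviving to extraction. A site transcribed only by Pol II will incorporate bromouridine whether or not Pol III is inhibited. Introns are usually short-lived, but they are continually produced, so an actively transcribed one should be recovered in the labelled fraction.

Genomic DNA deserves consideration because intronic primers amplify it just as well as cDNA, and water blanks cannot reveal it. It would also give an inhibitor-insensitive signal. To dominate, however, DNA would have to survive both TRIzol partitioning, which removes most of it, and immunopurification, which selects for brominated nucleic acid. Bromouridine goes overwhelmingly into RNA, so the remaining DNA should be a small background unless the site is barely expressed. A no-RT aliquot would confirm this: a gap of five cycles or more puts the DNA contribution at roughly 3% or less.

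Pol III inhibition could also reduce Pol II transcription indirectly, through stress or a shortage of tRNA. Mature tRNAs and 5S RNA are long-lived, however, so four hours should barely deplete them. Small shifts are possible, but a fall comparable to that of a direct Pol III product is unlikely.

The intronic site should therefore give a clear signal in both conditions, with similar Ct values and a treated-to-untreated ratio near one. As a rough guide, the difference should be within about half a cycle to one cycle. Pre-tRNAs should fall, appearing perhaps one to two cycles later with inhibitor, and water blanks should remain negative. That contrast is the expected pattern for a Pol II site, although on its own it demonstrates insensitivity to Pol III inhibition, and a positive assignment to Pol II would need a Pol II inhibitor.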